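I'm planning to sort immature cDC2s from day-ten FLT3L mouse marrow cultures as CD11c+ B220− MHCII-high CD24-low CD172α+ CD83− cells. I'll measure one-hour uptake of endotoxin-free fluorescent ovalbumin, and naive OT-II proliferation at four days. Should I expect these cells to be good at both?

The usual worry is endotoxin maturing the cells, but your ovalbumin is free of it. I'd look instead at defining a pooled sample by markers that other cells may share, since the pool then reports a blend of their properties. Neuroscientists meet this with Pitx3, a reporter for dopamine neurons that also collects other neurons, whose transmitter genes then seem to belong to dopamine cells.

Your equivalent is a CD115+ CX3CR1+ precursor that captures antigen avidly and primes poorly. It can form half the cDC2 gate, and choosing CD83− cells enriches it further. You may see both activities, but probably largely from different cells.

Stain cold for CD115 and CX3CR1, and select the double negatives using fluorescence-minus-one controls. Only then use CD83 to separate immature from mature cDC2s. Run the double positives alongside in both assays, and expect modest uptake with strong priming from the true immature cDC2s.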